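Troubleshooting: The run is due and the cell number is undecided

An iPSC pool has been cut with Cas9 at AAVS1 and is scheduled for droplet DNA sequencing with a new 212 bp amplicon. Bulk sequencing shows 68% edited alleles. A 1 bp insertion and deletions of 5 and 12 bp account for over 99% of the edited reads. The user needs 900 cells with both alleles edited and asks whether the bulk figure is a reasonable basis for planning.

Plan on the bulk rate of about 68%, and size the run in the ordinary way. A lower forecast is called for when a guide often makes deletions over roughly 40 bp, as can happen near microhomologies. A short droplet amplicon may under-report those even though its primers flank them. In this pool, virtually every edit is 12 bp or smaller.

1. Read two values from the bulk table. The edited fraction E is 0.68. The share of edited reads with long deletions, L, must be below 0.01, because three small indels account for the rest.

2. Check the product lengths. The common deletions leave 207 and 200 bp. Both sit within the usual panel span of about 190–295 bp and well above the provisional warning level of 170 bp. Keep the amplicon as designed.

3. Leave the forecast unchanged. The allowance for missed long deletions, E × (1 − L), would move it by less than one percentage point, which has no bearing on the order.

4. Run the routine pilot, using the same harvest for bulk and single-cell sequencing. Compare the percentage of edited alleles and the indel-size distributions, and expect broad agreement. Take care to compare alleles with alleles, since the percentage of cells carrying any edit is a different quantity. If the assays disagree, examine per-cell depth, uncalled cells and raw reads at the cut, as for any new amplicon.

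5. Calculate the input as 900 divided by the product of the biallelic fraction and the genotyping rate. Take both from the pilot, because bulk reads do not show how alleles pair within cells. If they were 0.50 and 0.80, for example, you would need 2,250 recovered cells. Allow for the instrument's normal capture losses when loading, and interpret zygosity with the standard quality filters.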